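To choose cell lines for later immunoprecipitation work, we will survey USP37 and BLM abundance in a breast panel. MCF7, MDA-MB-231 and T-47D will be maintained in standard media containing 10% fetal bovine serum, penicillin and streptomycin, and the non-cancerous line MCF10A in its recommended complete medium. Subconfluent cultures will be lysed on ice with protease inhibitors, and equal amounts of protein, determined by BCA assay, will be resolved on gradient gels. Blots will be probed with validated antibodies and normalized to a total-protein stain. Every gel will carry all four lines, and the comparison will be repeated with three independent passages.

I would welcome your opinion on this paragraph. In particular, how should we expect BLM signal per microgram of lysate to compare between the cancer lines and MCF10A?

The design suits its purpose. Total-protein normalization avoids housekeeping proteins that vary between lines, running all four lines on each gel removes blot-to-blot differences from the comparison, and three passages will show whether the ranking is stable. Do specify the lysis buffer, since BLM is nuclear and partly chromatin-bound, and ideally use the one intended for immunoprecipitation.

The point most worth weighing is growth state. BLM accumulates in S and G2 and is scarce in quiescent cells, so contact-inhibited or starved MCF10A would exaggerate any difference from the cancer lines. Your cultures are subconfluent, however, and MCF10A cycles briskly in its complete medium. The different media would complicate a claim that malignancy itself raises BLM, but you need to know how much each line yields as you will actually grow it, and this measures that directly.

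As for direction, cancer lines often have deregulated RB–E2F control and increased expression of replication and repair proteins, which favours more BLM. Because MCF10A is also proliferating, the contrast should be smaller than that between a tumour and resting breast tissue.

Expect BLM to be detectable in all four lines and probably higher per microgram in the cancer lines, although an individual line may sit close to MCF10A. The size of the gap and the order among the three cancer lines are for your blots to establish.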